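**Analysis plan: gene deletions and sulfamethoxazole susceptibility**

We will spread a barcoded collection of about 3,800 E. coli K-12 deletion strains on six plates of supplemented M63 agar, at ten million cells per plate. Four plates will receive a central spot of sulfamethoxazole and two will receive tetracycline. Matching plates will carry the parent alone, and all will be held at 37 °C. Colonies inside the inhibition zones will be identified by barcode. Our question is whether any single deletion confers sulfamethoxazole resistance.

Sulfamethoxazole plates and their parent controls will be scored on day seven, and tetracycline plates at 48 hours. Sulfonamide-resistant mutants can remain partly inhibited and emerge days after the lawn is complete, so an empty sulfamethoxazole zone at 48 hours will be photographed and logged as inconclusive, however well replicates agree. Retests will also run for seven days. Because the minimum wait is not established, we will record daily when the excess over controls levels off. Zones still empty after a week will be reported as "no resistance detected under these conditions".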